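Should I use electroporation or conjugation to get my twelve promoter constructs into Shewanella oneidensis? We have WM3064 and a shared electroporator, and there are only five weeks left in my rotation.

Use conjugation from WM3064, provided your vector has an oriT. It's dependable in Shewanella, twelve matings are easy to run together, and you should have verified strains in about a week.

Transform all twelve constructs and a promoterless control into WM3064, keeping 0.3 mM diaminopimelic acid (DAP) in every medium, including the recovery broth. Wash 0.5 mL of each donor culture to remove antibiotic, mix with an equal volume of overnight Shewanella, pellet, and spot in about 50 µL on LB with DAP. After six to eight hours at 30 °C, or overnight, streak onto selective LB without DAP so the donor can't grow. For kanamycin, use 50 µg/mL.

Expect salmon-pink colonies in one or two days. Restreak two per construct, confirm by colony PCR, and freeze them straight away. Check your replicon today, too: pBBR1 works well, whereas R6K won't replicate in Shewanella.

Electroporation is the better choice if there's no oriT, since it saves recloning. Wash cells two or three times in room-temperature 1 M sorbitol, add a few hundred nanograms of plasmid, pulse at around 0.55 kV in a 1 mm cuvette, and recover for two hours at 30 °C. Restriction of E. coli DNA can keep yields low, so plate everything.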